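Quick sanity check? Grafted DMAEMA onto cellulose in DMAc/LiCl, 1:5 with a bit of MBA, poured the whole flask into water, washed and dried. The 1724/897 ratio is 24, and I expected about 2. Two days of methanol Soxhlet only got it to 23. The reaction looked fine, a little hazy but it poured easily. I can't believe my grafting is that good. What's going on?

Most likely, most of that ester signal is MBA-crosslinked PDMAEMA microgel. It would explain the pourable haze, get trapped as water regenerates the cellulose and survive Soxhlet extraction.

Repeat the reaction and remove the particles before adding water. Dilute fivefold with DMAc/LiCl, centrifuge at about 1,450 g for 10 minutes and filter the supernatant through a 10 to 16 µm sinter. Precipitate the filtrate, wash, dry and use its ratio as a relative grafting index. An ester-rich washed pellet with no 897 band supports microgel.

1. Check your product's 897 band. If it's barely above baseline, the ratio is unreliable, so confirm composition by nitrogen analysis or titration.
2. Fine gel may slip through, so run the recipe without cellulose, quench, then mix in cellulose solution and work up identically. Any surviving ester band is ungrafted polymer.

If haze persists, dilute further and spin longer. Failing that, graft without MBA, extract and crosslink afterwards, though that changes the reaction you're measuring.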